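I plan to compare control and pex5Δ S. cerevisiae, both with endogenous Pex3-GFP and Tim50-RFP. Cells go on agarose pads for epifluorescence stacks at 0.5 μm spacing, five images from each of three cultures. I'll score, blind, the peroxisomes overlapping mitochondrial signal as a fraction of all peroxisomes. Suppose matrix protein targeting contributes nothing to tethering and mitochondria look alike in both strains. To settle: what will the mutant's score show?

I first need to know whether the mutant still has anything to count. Losing Pex5 blocks import of most matrix proteins, but Pex3 is a membrane protein that arrives independently. Pex3-GFP should therefore still mark the remaining peroxisomal compartments as puncta. Tim50-RFP doesn't depend on Pex5 either, and any modest effect of the tags on their host proteins is shared by both strains.

Next I wonder whether emptier peroxisomes would score differently simply because they are smaller. A smaller object has less chance of touching a mitochondrion, but what I would be scoring is the overlap of blurred images. In ordinary glucose-grown yeast, peroxisomes are already around or below the roughly 0.25 μm lateral resolution, and axial blur is greater still. Shrinking them should change their apparent footprint only a little. A large shift would require much bigger control organelles, as after oleate induction, or many mutant puncta falling below detection, and nothing here points to either. A change in number alone is handled by taking a fraction, while 0.5 μm steps sample both strains alike.

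That leaves the mounting. Agarose is not a nutrient, and a pad under a coverslip can leave cells short of sugar and oxygen, while prolonged illumination can fragment mitochondria. To create a difference, these would have to affect one strain preferentially. The mutant's main metabolic defect is in fatty acid use, which should matter little during brief imaging, and the mitochondria are stipulated to look alike.

So I expect the pex5Δ score to be about the same as the control's. Both should be well above zero, because other tethers remain and chance overlap is substantial in such a small cell. A clear drop would count against the supposition that matrix protein targeting contributes nothing.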